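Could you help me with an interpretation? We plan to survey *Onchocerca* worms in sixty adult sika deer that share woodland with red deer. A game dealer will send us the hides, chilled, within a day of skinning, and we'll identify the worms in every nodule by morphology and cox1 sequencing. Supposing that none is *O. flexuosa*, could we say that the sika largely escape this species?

Most reviewers would ask about misidentification, but using both morphology and sequence takes care of that. My concern is that your material will be divided before you see it, while your claim covers the whole animal. When recovery depends on what something clings to, the retained portion favours some kinds over others. Chemists meet this when they precipitate protein out of serum: metabolite signals can come out weak, probably because protein-bound molecules go into the bin with the pellet.

Your discarded portion is the carcass. In red deer, *O. jakutensis* nodules come away with the hide, whereas *O. flexuosa* nodules mostly stay in the fascia of the back muscles. I can only suspect that sika are similar, but if they are, well-infected animals could give you sixty hides without a trace of *O. flexuosa*. You would be calling them spared without having looked in the likeliest place.

Ask the dealer to let you attend skinning, before any trimming, and match each hide to its carcass. Search the inner hide, then the carcass fascia from shoulder blades to sacrum, and the thighs. Identify worms from both and tabulate species against surface, which should show whether skinning separates them in sika. If hides are all you can get, report that *O. flexuosa* was not adequately sampled and could still be common.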